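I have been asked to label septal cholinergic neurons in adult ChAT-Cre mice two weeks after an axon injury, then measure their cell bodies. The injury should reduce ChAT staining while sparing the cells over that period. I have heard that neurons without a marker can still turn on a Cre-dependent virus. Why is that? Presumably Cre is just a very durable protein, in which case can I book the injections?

I should separate the observation from my explanation. In newborn mice exposed prenatally to valproate or poly(I:C), extra prefrontal neurons contain Cre while lacking the parvalbumin or cholecystokinin whose gene drives it. A Cre-dependent virus can reach them. That much is solid.

Durable protein is only my guess at the reason. The same picture could arise if the gene were late to switch on fully and made just enough Cre in the meantime. That version would promise nothing for adult neurons turning off an established gene, and even my version would not guarantee two weeks.

So I need to see Cre directly, since ChAT staining cannot tell me what is accessible. I will take about three injured and three sham mice at two weeks and stain Cre with ChAT protein, then separately with Chat transcript. If Cre counts drop, I will inject before the injury. If they hold and the ChAT-negative share grows, I will pilot the virus, check leak in Cre-negative mice, and measure all labeled cells against shams. I am booking the histology first.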